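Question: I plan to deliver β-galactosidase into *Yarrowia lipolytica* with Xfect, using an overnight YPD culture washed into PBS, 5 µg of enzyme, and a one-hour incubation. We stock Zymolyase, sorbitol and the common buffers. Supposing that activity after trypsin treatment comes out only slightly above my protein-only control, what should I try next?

Best answer: With a bulky cargo and a conspicuous barrier, weak uptake seems to explain itself. But the most visible obstacle needn't be the limiting one, and attacking it leaves duller causes untouched. Reaching for that Zymolyase could give you cells that are breakable and still poorly loaded.

Wall removal makes little apparent difference to Xfect delivery of this enzyme in baker's yeast or *Candida utilis*, for reasons unknown. In the latter, early-log cells in MES give more than twice the standard PBS activity. Whether *Yarrowia* follows suit needs testing.

Keep the cells whole for your next attempt. Regrow the overnight culture, sampling below OD600 1 and at mid-log. Test each at 4 × 10⁷ cells per mL in PBS and in 10 mM MES, pH 6.0, without salt, assaying free enzyme in both buffers. Try a spheroplast comparison only if all four conditions disappoint.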